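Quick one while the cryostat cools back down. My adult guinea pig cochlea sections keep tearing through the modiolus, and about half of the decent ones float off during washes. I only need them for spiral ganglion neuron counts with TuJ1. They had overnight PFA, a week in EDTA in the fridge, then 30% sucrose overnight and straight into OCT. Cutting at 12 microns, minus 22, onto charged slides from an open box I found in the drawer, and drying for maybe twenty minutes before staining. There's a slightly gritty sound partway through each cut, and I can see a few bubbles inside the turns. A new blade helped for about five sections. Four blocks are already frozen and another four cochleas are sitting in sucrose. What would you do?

I'd put the four unfrozen cochleas back into EDTA. The grit, modiolar tearing and rapidly dulled blade all point to residual bone, and a week in the fridge is often too short for adult guinea pig.

Rinse out the sucrose, trim excess bone, and open the apex and the round and oval windows. Use 10% EDTA at pH 7.4, about 25 to 50 mL each, rocking at room temperature with changes every day or two. Expect another one to two weeks. The outer capsule softens before the core, so test the dense bone near the nerve entry with a fine needle, then allow two more days once it yields. TuJ1 generally tolerates this well.

The bubbles leave tissue unsupported, which adds to the tearing. After washing, go through 10%, 20% and 30% sucrose, then equal parts 30% sucrose and OCT for a few hours, then OCT overnight at 4 °C. Apply gentle vacuum for 10 to 20 minutes before freezing. If the turns still collapse, try gelatin embedding.

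The floating is probably down to short drying and old slides. Open a fresh box of charged slides, dry the sections for at least two hours at room temperature or an hour at 37 °C, and wash gently with the slides flat. If they still lift, use gelatin-subbed slides. Give anything you've cut today that longer drying too.

I'd stop cutting the frozen blocks, since you're using up the region you need to count. Thaw one, wash out the OCT in PBS and decalcify it as above, then do the other three if it cuts and stains well. Refreezing costs some morphology, but neurons should remain countable. If you must have sections today, try 16 to 20 microns at about minus 20 with a fresh blade, or tape transfer if you have it.

For the final counts, keep thickness consistent, exclude sections torn through Rosenthal's canal, and note which cochleas were refrozen, as shrinkage can alter density.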